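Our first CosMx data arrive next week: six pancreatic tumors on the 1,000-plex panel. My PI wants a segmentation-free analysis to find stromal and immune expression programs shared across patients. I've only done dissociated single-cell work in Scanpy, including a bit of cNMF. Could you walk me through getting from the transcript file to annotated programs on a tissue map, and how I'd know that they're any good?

Use cNMF, treating spatial bins as cells. Remove control probes, bin global coordinates into 20 µm squares per slide (converting from pixels), and drop bins below roughly 50 counts.

Build an AnnData of raw counts, sampling 20,000 bins per patient. Try K from 10 to 40, choose by stability and error, then fit usages for all bins with the spectra fixed. Annotate from top genes and plot usages at bin coordinates.

Good programs recur across patients, survive leaving one out, match histology and don't track negative probes or field-of-view edges. Expect COL1A1/LUM fibroblasts, C1QA/CD68 macrophages and CD3D/CD2 T cells.

If patient-specific tumor programs dominate, refit on bins with little epithelial signal. For finer maps, try FICTURE. You can rehearse this week on public CosMx data.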